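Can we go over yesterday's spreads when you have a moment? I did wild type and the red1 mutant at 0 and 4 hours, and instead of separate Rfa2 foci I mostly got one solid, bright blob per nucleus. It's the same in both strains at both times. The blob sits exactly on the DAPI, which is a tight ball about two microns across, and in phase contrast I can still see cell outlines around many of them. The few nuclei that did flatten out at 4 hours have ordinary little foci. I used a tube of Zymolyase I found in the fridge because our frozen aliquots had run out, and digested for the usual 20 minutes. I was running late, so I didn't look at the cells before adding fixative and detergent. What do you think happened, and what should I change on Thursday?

Most likely the cells never spheroplasted because the fridge Zymolyase had lost activity. Cell outlines mean the walls survived, so nuclei stayed compact and kept their soluble Rfa2. The normal foci in flattened nuclei suggest your staining is fine.

On Thursday, make fresh Zymolyase, checking whether your recipe calls for 20T or 100T, and use fresh DTT. From 10 minutes on, mix a drop of cells with water or 1% Sarkosyl every five minutes and watch in phase. Stop with cold sorbitol buffer when 80 to 90% burst, and handle them gently. If digestion stalls, double the enzyme.

Check your first slide with DAPI before spreading the rest. If you can, test the new enzyme on spare cells beforehand and freeze single-use aliquots.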